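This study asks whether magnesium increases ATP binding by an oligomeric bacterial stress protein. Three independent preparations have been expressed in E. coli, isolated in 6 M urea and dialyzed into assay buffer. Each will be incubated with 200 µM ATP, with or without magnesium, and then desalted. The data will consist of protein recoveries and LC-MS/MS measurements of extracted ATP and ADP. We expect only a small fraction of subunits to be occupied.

**Controls.** Every preparation will also be processed without ATP under both magnesium conditions. This is the essential control, since nucleotide acquired in the host may persist despite urea and dialysis, and subtracting only an ATP blank would count it as new binding. Its abundance is poorly documented, so no value will be assumed or shared between preparations. Matching ATP-only and buffer-only tubes will be included.

**Quantification.** Samples will be extracted in 80% methanol containing labeled internal standards. Calibrators will use a verified nucleotide-free matrix, because protein extract would hide its own nucleotide in the intercept.

**Primary outcome.** Using molar amounts and each sample's recovered monomer, we will compute T = (protein plus ATP − ATP only)/monomer and B = (protein only − buffer only)/monomer. We will tabulate T, B and T − B for both nucleotides, and compare T − B between magnesium conditions.

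**Interpretation.** Gains within replicate uncertainty will not count as additional binding. If B is substantial, we will test for replacement of host nucleotide using ATP labeled differently from the internal standards.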